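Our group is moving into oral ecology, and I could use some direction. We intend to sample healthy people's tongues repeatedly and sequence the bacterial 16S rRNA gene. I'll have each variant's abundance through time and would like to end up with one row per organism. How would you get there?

Let whole genomes decide which rows to combine. One bacterium can yield several variants, but tongues also carry variants from different families with nearly identical trajectories, so grouping by trajectory would very likely undercount organisms.

Use correlation within each person to pick candidates, then BLAST them against genomes of their taxa and near relatives. Clearly different taxa keep their own rows. Combine a pair tentatively when one genome carries both and their read ratio holds near its copy ratio. Mark close pairs lacking a shared genome as unresolved, and give totals both ways.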